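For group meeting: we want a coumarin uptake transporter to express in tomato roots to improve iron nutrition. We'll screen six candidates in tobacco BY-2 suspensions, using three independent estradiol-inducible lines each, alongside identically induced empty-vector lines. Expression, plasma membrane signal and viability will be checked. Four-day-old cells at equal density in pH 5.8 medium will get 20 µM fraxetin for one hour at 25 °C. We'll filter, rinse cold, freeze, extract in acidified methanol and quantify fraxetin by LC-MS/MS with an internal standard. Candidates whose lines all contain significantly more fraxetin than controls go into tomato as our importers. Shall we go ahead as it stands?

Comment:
Our readout treats the fraxetin left in the cells after an hour as the fraxetin that went in, so we should ask what could separate the two. Estradiol effects and insertion sites are covered by the induced empty-vector controls and three independent lines. Material stuck to walls should be similar across lines at equal density. Passive entry will be appreciable, since fraxetin is largely neutral at pH 5.8, but the controls share that background, and a good importer could still rise above it.

The harder question is what living tobacco cells do with fraxetin during that hour. BY-2 cells readily glucosylate hydroxycoumarins such as scopoletin and store the products in the vacuole. Fraxetin offers two hydroxyls to the same machinery, and an hour at 25 °C could be enough to convert much of it to fraxin or a related glucoside. Those are 162 mass units heavier and would fall outside our fraxetin measurement. Ordinary extraction in acidified methanol won't reliably hydrolyse them, and the internal standard only corrects losses after we add it.

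Our controls cannot rescue this. If conjugation keeps pace with entry, a real importer could bring in several times more fraxetin while its free pool barely moves. Any free excess can also leak back out, whereas the glucoside stays trapped. Because we require all three lines to reach significance, we could easily discard our best candidate, even with perfect expression, localisation and viability. We don't know the converted fraction, so this is a risk, but it seems likely enough to address before months of tomato transformation.

We should go ahead with a changed readout, selecting on total fraxetin after β-glucosidase treatment of dried, rebuffered extracts, with a fraxin spike to confirm release and recovery. We should also sample at about five and fifteen minutes alongside the hour, so that we see entry before the cells deplete the medium or oxidise much of the catechol. Candidates that consistently accumulate the total faster go into tomato.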